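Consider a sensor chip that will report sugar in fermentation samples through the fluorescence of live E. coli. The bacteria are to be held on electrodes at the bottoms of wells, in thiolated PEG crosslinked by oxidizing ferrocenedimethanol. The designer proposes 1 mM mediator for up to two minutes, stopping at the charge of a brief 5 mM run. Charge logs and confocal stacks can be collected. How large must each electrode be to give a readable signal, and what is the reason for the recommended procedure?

A quick calculation would assign both recipes the same number of cells per unit area and so specify electrodes too small for the dilute one. At 1 mM, charge accumulates over two minutes while the cell-laden layer hardly grows. At 5 mM, entrapment is strong. Settle the recipe before calculating the area.

1. Make a reference with the sensor strain, 5 mM mediator and 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer. Include 0.1% of the PEG with a contrasting fluorescent label to make the gel visible.
2. Fix the wait after loading. Half an hour of settling raises the trapped-cell signal severalfold or more at similar thickness.
3. Deposit on indium tin oxide at +0.8 V and record the charge.
4. If less mediator is still wanted, deposit that mixture to the same charge. Rinse both gels and compare thickness and cell signal in confocal stacks.
5. With a concentration that traps well, adjust thickness through time. At 5 mM, expect about 60 µm in 60 s. Growth then slows, rarely passing 100 µm.
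6. Measure the finished gel's response to the lowest sugar level of interest in the intended reader. Divide the required signal by the background-corrected signal per unit area to estimate the electrode area.

The reason for this procedure is an observed failure whose cause remains unresolved. The bacteria might reduce the oxidized mediator, letting it carry current without forming crosslinks, or they might obstruct crosslinking directly. Slight evidence that gel forms at 0.5 mM with polymer beads in place of cells points toward the cells, but does not show how they act. Nor is 5 mM a proven optimum, and the lowest useful concentration is unknown.

Size the electrodes from the 5 mM gel unless a lower concentration equals it in both thickness and trapped cells.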